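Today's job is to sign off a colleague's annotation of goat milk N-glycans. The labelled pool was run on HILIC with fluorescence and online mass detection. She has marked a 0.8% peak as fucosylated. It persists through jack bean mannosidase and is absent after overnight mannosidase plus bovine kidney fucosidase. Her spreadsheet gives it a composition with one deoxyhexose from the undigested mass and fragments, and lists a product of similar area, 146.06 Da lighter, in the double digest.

I look at the masses first, and they support her call. The intact glycan already has a deoxyhexose in its composition, and the product is lighter by exactly one fucose. Removing GlcNAc would have cost 203.08 Da, with mannose losses following it.

Had she given me only a vanishing fluorescence peak, I would have sent this back for a mass and a digest with β-N-acetylglucosaminidase by itself. Fucosidase from bovine kidney can be contaminated with that enzyme at levels reaching about 0.2%. It is thought to open GlcNAc-protected arms to mannosidase during long incubations, so that small peaks are lost without ever having carried fucose.

That cannot account for this peak. Its composition was measured before either enzyme touched it, and its product still has every GlcNAc and mannose. Whatever traces the vial may contain, they would not overturn fucose seen directly by mass spectrometry.

I'm approving the annotation as written. The peak goes into the fucosylated total at its undigested area, and I can move to the next row.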